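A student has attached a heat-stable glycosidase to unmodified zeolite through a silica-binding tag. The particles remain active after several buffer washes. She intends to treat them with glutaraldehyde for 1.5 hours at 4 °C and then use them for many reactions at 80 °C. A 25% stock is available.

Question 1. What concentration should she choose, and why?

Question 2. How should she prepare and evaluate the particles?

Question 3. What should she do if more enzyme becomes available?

Answer 1. She should use 10% glutaraldehyde if she can make only one batch. Too little crosslinking is the greater danger here. The tag can let go, and unmodified zeolite lacks amines for the reagent to attack, so the enzyme molecules must be tied to one another. Low loading, cold and mild acidity probably all slow that process. Choosing 0.5% to spare the enzyme could leave her with only about half as much bound activity once the particles meet an eluent. Even 3% may allow appreciable escape.

Answer 2. She loads about 20 µg of enzyme on 5 mg of zeolite and washes with 50 mM phosphate, pH 6. The stock needed is 100 µL × 10 ÷ 25, or 40 µL, which she combines with 60 µL of buffer. She resuspends the pellet in this, rotates it for 1.5 hours at 4 °C, and rinses three times with 500 µL of buffer.

Surviving those rinses proves nothing about crosslinking, since the tag alone survives them. She therefore gives an aliquot three five-minute incubations in 1 M betaine, pH 6, at room temperature, beside an uncrosslinked control that should shed its enzyme. She assays the starting material, eluates and particles. Eluted activity means she needs more crosslinking, while reduced total recovery points to inactivation or poor diffusion.

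Finally, she runs repeated cycles with her real substrate. She keeps the control, because untreated particles can perform better in earlier cycles.

Answer 3. She should compare concentrations from 0.5% to 10% and take the lowest that stops elution while keeping activity. Ten percent is supported for only a few enzymes and is not a proven optimum. It also produces clumps tens of micrometers across, which are easier to recover but could impede substrate access. She should titrate again for a fragile enzyme, an aminated carrier, or a longer, warmer or more alkaline treatment.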